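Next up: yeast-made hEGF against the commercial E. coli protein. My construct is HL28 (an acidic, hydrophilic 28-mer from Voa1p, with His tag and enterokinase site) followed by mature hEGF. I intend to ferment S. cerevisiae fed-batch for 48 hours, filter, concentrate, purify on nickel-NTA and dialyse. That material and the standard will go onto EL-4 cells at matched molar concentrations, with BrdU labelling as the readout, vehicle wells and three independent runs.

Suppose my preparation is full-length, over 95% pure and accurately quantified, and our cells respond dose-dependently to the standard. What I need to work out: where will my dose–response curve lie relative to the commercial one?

I notice that the workflow has no enterokinase digestion, so I am really comparing the intact fusion with plain EGF. Could that acidic extension, a sizeable addition to a 53-residue protein, weaken receptor binding? To move the curve clearly, it would have to cover a binding surface or repel the receptor enough to cost severalfold in affinity. But EGF binds through its disulfide-bonded loops and residues towards the C-terminus, such as Tyr13, Arg41 and Leu47. Its N-terminus is flexible and generally tolerates fusion to much larger partners. A hydrophilic tag should stay out in the solvent, particularly as EGF is itself acidic and offers little for it to stick to. A small electrostatic penalty is possible, but physiological salt should screen most of it.

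I also wonder about folding, since full length and purity do not prove that the three disulfides are correctly paired. Roughly half the material would have to be inactive to shift the curve even twofold. That seems unlikely, because EGF folds as an independent domain, and yeast secretion supplies disulfide isomerase and quality control. The tag's extra mass is already handled by matching molar concentrations, provided the calculation uses the fusion's molecular weight.

So I expect your curve to lie essentially on top of the commercial one, with a similar slope and maximal BrdU incorporation, and an EC50 within about twofold as a rough estimate. Any small difference is more likely to be rightward, but I would run the comparison as planned, without cleaving the tag.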